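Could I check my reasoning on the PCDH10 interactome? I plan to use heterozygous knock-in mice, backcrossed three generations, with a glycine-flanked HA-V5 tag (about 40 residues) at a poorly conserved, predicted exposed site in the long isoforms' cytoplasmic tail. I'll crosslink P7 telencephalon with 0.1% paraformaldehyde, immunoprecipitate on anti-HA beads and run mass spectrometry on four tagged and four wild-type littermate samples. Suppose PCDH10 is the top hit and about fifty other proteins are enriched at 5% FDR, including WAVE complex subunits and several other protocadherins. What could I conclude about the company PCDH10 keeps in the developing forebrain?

You could conclude that long-isoform PCDH10 associates with the WAVE complex and other protocadherins in P7 telencephalon, and treat the remaining hits as good candidate members of its complexes.

My first thought is whether the tag changes its partners. That would require it to disrupt a binding motif or trafficking, which is unlikely for a flexible insert at an exposed, poorly conserved site. Recovering WAVE subunits, expected partners of this tail, is reassuring, and the knock-in keeps expression under endogenous control. Three backcrosses leave some mixed background, but littermates share that on average, apart from the region around the locus. They also control for proteins that stick to the beads or antibody.

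The crosslinking is mild, so it should mostly preserve close associations, though these can be indirect. I'd therefore describe the proteins as being in complexes with PCDH10, pooled across the cell types that express it. At 5% FDR, roughly two or three of the fifty may be false, which would not alter that picture.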